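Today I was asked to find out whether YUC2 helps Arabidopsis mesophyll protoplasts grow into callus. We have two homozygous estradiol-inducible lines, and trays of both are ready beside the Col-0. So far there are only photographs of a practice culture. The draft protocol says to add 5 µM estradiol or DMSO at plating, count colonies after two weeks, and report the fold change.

That fold change assumes the gene is off in DMSO. XVE lines can leak, and a trickle of an auxin biosynthesis enzyme may promote callus while strong induction overshoots. I would then be dividing by an already improved baseline and could call a helpful gene inhibitory. My main comparison has to be against identically treated Col-0, including at zero estradiol.

1. I will watch a pilot culture for its first divisions. Induction just before them can beat induction at plating, so I will try both, probably days 4 and 0.

2. I will isolate Col-0 and one line together and plate them at equal density with our usual hormones.

3. Each genotype gets one untreated well, plus vehicle, 0.1, 1 and 5 µM estradiol at each time, all additions giving 0.1% DMSO. That makes 18 wells. If cells run short, 5 µM goes first.

4. On day 14, I will divide calli by protoplasts plated, averaging any subsamples within each well.

5. I will run three independent isolations as blocks and test line against Col-0 under every treatment, with Holm correction. Comparisons within the line will only locate the best dose and day. An interaction test alone would miss a gain shared across doses.

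6. I will measure YUC2 by RT-qPCR in wild-type, uninduced and induced cultures and plot efficiency against expression. If the uninduced line beats Col-0 and every induced dose does worse, the leak may already reach the optimum.

7. Insertion site or protoplast quality could also explain a gain without inducer. I will check the second line, and ask whether low IAA mimics the gain and yucasin reduces callus.

The doses and days rest on thin evidence from one related gene, so they are starting points. If my uninduced line matches Col-0 in both transcript and callus, induced versus DMSO is valid after all.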